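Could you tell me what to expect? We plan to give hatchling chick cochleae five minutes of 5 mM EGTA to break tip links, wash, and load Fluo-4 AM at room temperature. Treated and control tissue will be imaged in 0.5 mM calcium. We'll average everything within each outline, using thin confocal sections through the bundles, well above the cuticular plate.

Most people would worry that EGTA dims cells simply by removing bath calcium, but you restore the same calcium to both groups.

Averaging a whole outline can also conceal a change, provided that it encloses something bright and unresponsive. Hair-cell bodies have such a zone beneath the cuticular plate, where mitochondria and vesicles probably trap dye. It stays bright after tip links break, which is why soma measurements belong in the lower half, where fluorescence roughly halves.

Your sections lie above that zone, however, and stereocilia contain neither mitochondria nor that store of vesicles. Average the full bundle outlines as planned, divide by the matched control mean, and expect a little over 40% of control fluorescence.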